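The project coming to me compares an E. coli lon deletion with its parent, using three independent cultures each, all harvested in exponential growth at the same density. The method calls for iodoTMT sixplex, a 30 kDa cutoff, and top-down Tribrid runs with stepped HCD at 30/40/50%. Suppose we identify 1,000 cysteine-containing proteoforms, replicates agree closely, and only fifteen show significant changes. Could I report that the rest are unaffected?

A reviewer would first suspect a growth-phase difference, but the matched harvest covers that.

What bothers me is treating everything recognized as though it had been measured, when both depend on one setting. If that setting favors recognition, many items never get tested, and they slip into the total as apparent negatives.

These collision energies sequence intact proteoforms well but free their reporters poorly. Perhaps only 250 of my 1,000 would have all six channels. Close replicates would vouch for those alone, and I could be calling hundreds of proteoforms unaffected without a proper comparison.

I'll change the acquisition so that each precursor gets CID at 25% for identification and HCD at 80% to drive off reporters. Despite about 30% fewer identifications, I should quantify more, since completeness roughly doubles. It will still be only near 60%, so I'll state changes as a fraction of the cysteine-containing proteoforms with six reporters, and list all others as not quantified.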